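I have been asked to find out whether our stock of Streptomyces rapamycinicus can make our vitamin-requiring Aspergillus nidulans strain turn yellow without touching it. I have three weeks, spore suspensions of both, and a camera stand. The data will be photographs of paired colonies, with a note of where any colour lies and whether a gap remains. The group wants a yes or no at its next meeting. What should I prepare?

A yellow patch in one of these photographs will arise because the bacterium secretes polaramycin B, which reaches the fungus and triggers pigment. Whether I can see that patch is another matter. It stands out in thin mycelium on nutrient-free agar, but seems much less visible in the dense growth that minimal agar supports. Perhaps each cell gets less inducer, or the thick mat hides the colour, or nutrients change how either organism behaves. I needn't settle that to avoid reporting a false no. My most important choice is to keep food out of the base agar and supply it locally.

First, I will pour agar with nothing added except 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. I will cut two 15 mm wells on opposite sides of each plate. One gets Aspergillus minimal agar with my strain's vitamins, and the other gets M79 agar.

Next, I will put 1 µL of fungal spores at 5 × 10⁶/mL on the minimal plug and 1 µL of bacterial spores at 5 × 10⁸/mL on the M79 plug. Matching plates will carry only the fungus, since I cannot judge induction by eye if the medium colours it anyway. Everything stays at 30°C for seven days. I expect yellow on the side facing the bacterium before the colonies meet.

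To exclude contact that I cannot see, I will also enclose the bacterium in dialysis tubing. Alternatively, on a small plate, I can replace it with 10 µL of sterile-filtered supernatant from a seven-day liquid M79 culture. Either will give weaker colour. If nothing colours, I will compare concentrated bacterial extract with an extract of medium alone before saying that nothing diffuses.

If the fungus yellows with contact excluded and stays pale on its own, I will tell the group yes.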